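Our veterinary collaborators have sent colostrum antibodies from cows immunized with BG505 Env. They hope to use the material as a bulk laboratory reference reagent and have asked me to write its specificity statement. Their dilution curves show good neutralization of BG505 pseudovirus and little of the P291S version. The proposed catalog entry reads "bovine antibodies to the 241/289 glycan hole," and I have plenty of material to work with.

Curves like these arise whenever adding glycan 289, or losing proline 291, hinders the dominant antibodies. That can happen at C3/V4 as well as at the hole, so the entry is premature. The slim evidence for this is not bovine, which makes direct testing necessary.

I'll compare the parent with individual 241, 289 and 465 knock-ins, deletions of glycans 339, 363 and 392, and mutants at 357–360 and 396, using hole and broadly neutralizing antibodies as controls. Escape means that 100 × mutant ID50 / parent ID50 falls below 50%.

I'll keep their wording if the 241 knock-in escapes, the C3/V4 mutants mostly stay sensitive, and footprinting excludes fusion-peptide antibodies. Escape at 357–360 or 396 gets me only to "C3-region." From there, dependence on 339/392 without 241 escape suggests guinea pig-type C3/V4. C3/465 would need 465 escape with 241 and 289 largely tolerated, which fits these curves poorly, and 465 is an unproven separator anyway. I'll describe mixed responses individually. If nothing else escapes, I'll write "P291S-sensitive, epitope unresolved."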